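Dear student,

A mouse geneticist would naturally assume that waiting improves an induced knockout. But when sperm precursors need the gene, the deficient cells die, and late samples consist mostly of cells that escaped deletion. The defect looks mild.

Likewise, during simulated digestion of an oily formulation, aqueous drug can plunge within minutes and then partly recover, possibly because digestion products briefly overwhelm the medium. In both cases, the final sample conceals an earlier difference.

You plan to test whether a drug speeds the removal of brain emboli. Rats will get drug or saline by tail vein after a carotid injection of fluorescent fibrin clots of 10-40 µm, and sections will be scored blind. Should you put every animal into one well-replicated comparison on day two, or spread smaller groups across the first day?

You are comparing speeds, and given long enough, the slower group catches up. Your controls' own clearance would hide the difference, as cell loss and drug recovery do above, and a useful treatment would seem inert.

Take the second option. The evidence is slim, but such clots can be undetectable in rat vessels and parenchyma by 24 hours, despite lasting days in mice. Pilot immediately after injection and at 1, 3, 6 and 24 hours. Co-inject a low, known dose of polystyrene beads of another colour, enough to count reliably in sections, and exclude brains with few or none. Then compare clot-to-bead ratios at a time when saline rats still have plenty of clots.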